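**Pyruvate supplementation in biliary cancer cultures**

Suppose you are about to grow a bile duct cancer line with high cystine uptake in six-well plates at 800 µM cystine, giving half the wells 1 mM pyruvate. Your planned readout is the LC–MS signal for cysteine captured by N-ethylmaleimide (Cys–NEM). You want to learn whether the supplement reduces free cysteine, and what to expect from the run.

1. Expect no fall in Cys–NEM, and record it as chemically available cysteine. Pyruvate binds cysteine as 2MTDC, but NEM extraction depletes this adduct, so the usual readout misses the change.
2. Plate two sets, because neither solvent measures everything. Use 80% methanol, 0.5 mM NEM and 2 mM ammonium formate, pH 7, for Cys–NEM. Use 500 µL of plain 80% methanol per well for 2MTDC and triose phosphates.
3. Expect 2MTDC to rise and cysteine's irreversible triose phosphate conjugates, 1DC and 3GC, to fall. Lower free cysteine is a likely reason, though pyruvate may instead drain triose phosphates.
4. Check triose phosphates and spent medium, since altered glucose metabolism or export can also move the conjugates.
5. Pre-react a known amount of cysteine with excess pyruvate and process it in both solvents. This lets you estimate how much of Cys–NEM comes from NEM-labile 2MTDC.
6. If that share is substantial and differs between groups, report 2MTDC separately. Cite the conjugates only as support, and only if triose phosphates and export stay steady.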